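To find out whether diatoms release a particular sugar polymer, researchers digest their culture medium with specific enzymes and measure the fragments. Medium that has only been concentrated and desalted can give nothing despite containing the polymer, possibly because other retained polymers inhibit the enzymes. The general point is that a preparation can keep the obstacles along with the target.

Exercise

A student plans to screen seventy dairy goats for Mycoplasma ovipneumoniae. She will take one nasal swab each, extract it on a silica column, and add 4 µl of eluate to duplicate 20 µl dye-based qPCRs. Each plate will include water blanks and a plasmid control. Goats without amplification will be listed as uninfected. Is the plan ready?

Solution

She is trusting silence from an enzyme tested only in clean liquid. Anything that survives preparation and impedes that enzyme will turn weak positives into negatives, in both duplicates. Her column corresponds to the concentration step, and nasal residues to the retained polymers, so she risks listing carriers as uninfected.

The plan needs changing. With sheep nasal extracts, inhibition can be strong enough that a 1:10 dilution detects several times more positives. Goats need checking, so she should replace her duplicates with neat and 1:10 wells and inspect the melt peaks. Dilution-only positives, or delays clearly under 3.3 cycles, would show inhibition. She should also prefer nasopharyngeal swabs, because in sheep they carry more target and inhibit less, whereas diluted nasal extracts can still miss most carriers.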